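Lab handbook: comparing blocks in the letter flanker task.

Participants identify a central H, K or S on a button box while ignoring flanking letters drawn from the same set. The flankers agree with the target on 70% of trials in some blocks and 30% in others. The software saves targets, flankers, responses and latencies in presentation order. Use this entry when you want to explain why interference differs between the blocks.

Most people first adjust for previous-trial congruency. However, a flanker retrieves the response from its own last appearance, which can produce the whole block difference.

1. Before filtering, find that flanker's latest appearance within participant and block, because it may lie several trials back.
2. Code +0.5 if that response is required again and −0.5 otherwise, because matches speed responding.
3. Fit multilevel `cong * block_type` models with and without this code on identical trials. Evidence across labs is mixed, so check what changes.

If the interaction disappears, retrieval suffices without sustained control or cumulative learning.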